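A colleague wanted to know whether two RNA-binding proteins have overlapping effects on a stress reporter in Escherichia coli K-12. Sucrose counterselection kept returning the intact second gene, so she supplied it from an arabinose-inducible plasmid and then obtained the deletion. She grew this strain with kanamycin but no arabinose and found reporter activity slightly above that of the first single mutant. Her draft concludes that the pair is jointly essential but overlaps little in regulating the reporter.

Neither conclusion is established. Biased recombination or a modest growth disadvantage can keep a viable mutant from turning up on sucrose plates. Meanwhile, an uninduced promoter may supply enough protein to make a double resemble a single, and kanamycin and plasmid burden can move the reporter either way. She should first find out whether the finished strain can lose its plasmid.

1. Freeze the current strain for reference.
2. Grow several independent cultures in LB without kanamycin or arabinose. Dilute 1:1,000 each day, about ten generations, for several days. Treat wild type carrying the plasmid identically.
3. Isolate colonies at every transfer and replica plate with and without kanamycin. Save the first sensitive clones.
4. Check both deletions and plasmid loss by PCR. Primers inside the supplied gene should give no product.
5. Sequence the parent, the frozen intermediate and the cured clones. Matching behavior among clones is insufficient, because all inherit whatever arose during construction.
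6. For any extra mutation, supply the intact gene to the cured strain, verify expression and measure growth. Impairment suggests suppression, while no change argues against a loss-of-function suppressor. Also disrupt that gene alone in the parent and read the reporter. Report the full genotype.
7. Measure reporter activity and growth in the cured double, both singles and wild type, all without plasmid, antibiotic or inducer.

Depletion becomes appropriate if the double holds a plasmid that the control readily sheds, or if cured clones are very sick or rely on suppressors. She should then quantify the remaining protein and call the cells depleted.

Support for this approach is narrow and includes no direct comparison with depletion, so her own curing attempt must decide whether this pair is dispensable.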